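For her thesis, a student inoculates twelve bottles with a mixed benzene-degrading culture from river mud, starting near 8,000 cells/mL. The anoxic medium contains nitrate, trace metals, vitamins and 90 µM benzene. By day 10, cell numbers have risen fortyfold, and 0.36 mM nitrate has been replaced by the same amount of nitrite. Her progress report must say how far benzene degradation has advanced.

Dividing nitrite by 10 to 15 would claim that about 25–40% of the benzene is gone, when possibly none is.

**1. What should she report, and why?**

She should report growth and nitrate reduction, with probably little or no benzene consumed. In a very dilute mixed culture, organisms that cannot attack benzene may flourish first on other donors. Vitamins are the likely source, though the evidence is only circumstantial.

**2. What would signal that degradation has started?**

Nitrite accumulation would probably slow. She should plot nitrite formed against nitrate consumed and look for a bend below the one-for-one line. No fixed nitrite concentration marks this point. Beyond it, applying the theoretical yield to the additional nitrite can understate benzene use severalfold.

**3. How can she establish the true extent?**

She should measure benzene by gas chromatography in every bottle, since identical inocula can start at very different times. Uninoculated controls reveal physical losses, benzene-free controls reveal background nitrite, and vitamin-free controls test its suspected source.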